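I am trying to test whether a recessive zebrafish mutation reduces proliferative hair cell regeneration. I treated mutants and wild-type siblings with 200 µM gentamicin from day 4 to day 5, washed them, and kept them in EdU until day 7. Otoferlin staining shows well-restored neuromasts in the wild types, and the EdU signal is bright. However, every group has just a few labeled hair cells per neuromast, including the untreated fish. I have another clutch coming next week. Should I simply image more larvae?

More larvae are unlikely to help until you move the EdU into the gentamicin exposure. Regeneration starts as hair cells die, and proliferation peaks roughly 12 to 21 hours after acute injury. Many precursors had probably finished replicating before your label arrived, leaving their daughters unmarked. The few positive cells you see are about what normal growth provides.

Run the next clutch this way.

1. On day 4, place larvae of each genotype in 200 µM gentamicin plus 500 µM EdU for 24 hours. Put matched controls in EdU alone.
2. On day 5, wash out both compounds and fix a sample from every group to count surviving hair cells.
3. Move the others to plain medium for 48 hours. Take an additional sample halfway through.
4. Fix and stain for EdU, otoferlin and nuclei.
5. Collect confocal stacks of the same neuromasts in every fish, count double-positive cells, and calculate one average per larva.
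6. Calculate regeneration separately as the final hair cell count minus that group's mean at washout.
7. Verify that treated wild types have more labeled hair cells than untreated ones. Expect a severalfold difference. If hair cells return without extra label, revisit the labeling window before interpreting the mutant.
8. Compare genotypes at both chase lengths and stain for cleaved caspase-3. A deficit that widens with time may mean that new cells are dying.
9. Report starting hair cell numbers, because a mutant with smaller neuromasts will tend to rebuild smaller ones.

The evidence that late labeling fails is limited and qualitative, and the explanation is inferred from known kinetics. It does not mean that division ends at washout. You can check in spare wild types by comparing EdU during exposure, after it and across both periods. Repeat that pilot if you change the drug, dose or duration.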